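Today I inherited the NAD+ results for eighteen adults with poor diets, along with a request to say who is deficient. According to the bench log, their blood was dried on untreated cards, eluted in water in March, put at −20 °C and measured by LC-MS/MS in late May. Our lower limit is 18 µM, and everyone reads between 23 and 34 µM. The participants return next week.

Clearing all eighteen could miss real deficiencies. I would expect losses on the cards, but NAD+ can increase twofold or more in water extracts, even frozen. My 26 µM could have been 13 in March. That factor varies too widely to serve as a correction, and adding solvent now would undo nothing.

I will mark these results inconclusive and take new spots next week on guanidinium-coated cards, refrigerated and promptly eluted. Anything awaiting analysis gets two volumes of acetonitrile first. Supporting evidence is limited, so I will also compare aliquots before and after storage.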